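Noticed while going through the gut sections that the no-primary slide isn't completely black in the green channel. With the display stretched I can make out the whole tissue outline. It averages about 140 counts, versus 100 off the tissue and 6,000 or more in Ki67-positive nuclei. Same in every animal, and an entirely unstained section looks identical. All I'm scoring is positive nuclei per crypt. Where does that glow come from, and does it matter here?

That glow is tissue autofluorescence, and it doesn't matter for your counts. Gut naturally fluoresces in the green from flavins, collagen and elastin, and aldehyde fixation adds to it. Because the unstained section looks identical to the no-primary, your secondary isn't contributing any detectable background.

The 100 counts off the tissue are probably mostly detector offset. Subtract that and the tissue gives about 40 counts against at least 5,900 in positive nuclei, roughly a 150-fold difference. Almost any fixed tissue will show its outline if you stretch the display far enough.

There's no need for quenching or extra blocking, so go ahead and score:

- Keep acquisition settings the same across animals, and use one display range, set on a stained section. The control should then look black.
- Choose one positivity cutoff using negative nuclei on the stained slides, such as those in villus or surface epithelium. Ki67 varies through the cell cycle, so decide at the outset how you'll treat weaker nuclei.
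- Count only signal that overlaps the nuclear counterstain in the epithelium of well-oriented, full-length crypts. That also excludes the occasional bright red cell or macrophage.

Save a control image at the same settings for your records.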